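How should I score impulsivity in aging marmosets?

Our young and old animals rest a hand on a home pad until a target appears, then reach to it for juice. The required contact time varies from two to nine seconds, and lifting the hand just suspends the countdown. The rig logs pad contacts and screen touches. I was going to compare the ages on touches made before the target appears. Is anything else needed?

Also count early lifts that end in a quick return to the pad without a screen touch. Touches alone miss these abandoned reaches. In rats holding a nose port, canceled responses are several times commoner than completed ones and can expose otherwise hidden group differences.

Make lifts per trial and early touches per trial your two main outcomes, and compare ages separately at short and long holds, where differences are likelier in the latter. Transfer to marmosets is uncertain, so check on video that the lifts are real movements and not contact dropouts.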